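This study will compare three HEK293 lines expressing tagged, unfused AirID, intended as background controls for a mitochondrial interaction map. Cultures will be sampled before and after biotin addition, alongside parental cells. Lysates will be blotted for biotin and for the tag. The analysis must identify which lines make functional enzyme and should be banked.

No line will be excluded for lacking a biotin band at AirID's position. Active unfused AirID from E. coli or wheat extract lacks that band. Its behaviour in mammalian cells is unsettled and will be checked here.

Enzyme purified from each line will be incubated with biotin, ATP and magnesium, both alone and with an unbiotinylated AviTag protein of distinguishable size. We will sample before and after incubation and include a no-enzyme reaction.

Any no-enzyme signal will be resolved first. Biotin gained by the enzyme alone will make self-labelling usable under those conditions. If only the substrate gains biotin, the absent self-band will be disregarded. If neither does, we will check expression, reagents and detection.

AirID might have no accessible lysines, or might release activated biotin too slowly to mark itself. Both ideas are unproven, these reactions cannot decide between them, and neither changes the analysis.

Substrate labelling demonstrates catalysis only. We will bank lines that pass, then assess proximity labelling with a bait fusion and a known partner.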